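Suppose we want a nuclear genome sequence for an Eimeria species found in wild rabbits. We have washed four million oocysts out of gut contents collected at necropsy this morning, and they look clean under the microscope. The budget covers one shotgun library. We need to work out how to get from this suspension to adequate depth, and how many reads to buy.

Shotgun reads are drawn from all the DNA in an extract, roughly in proportion to mass. If N is parasite nuclear DNA, O is organellar DNA and C is host and bacterial DNA, the useful fraction is f = N ÷ (N + O + C). Then depth = reads × trimmed read length × f ÷ genome size.

In freshly cleaned material, C can dwarf N, leaving f near zero. Sporulation takes each oocyst from two nuclear genomes to eight, which can improve f fourfold at most. Nuclear replication at least keeps pace with organellar replication, so O stays small and gives no reason to hurry.

That leaves C. Foreign DNA probably decays in storage while DNA inside oocysts stays protected, although easier breakage may also contribute. Five weeks can raise depth tens of times, with most of the gain coming long after sporulation. The procedure follows from this.

1. Put the cleaned oocysts in 2% potassium dichromate today, and agitate them at about 21°C.
2. Check sporulation on day three, allowing for differences between species.
3. Continue until about five weeks after harvest. Avoid freezing, which should preserve C.
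4. Wash out the dichromate. Bleach if you wish, without assuming that it replaces storage.
5. Break the oocysts with 0.5 mm glass beads, starting with three 30-second bursts, and extract.
6. Check the yield. With a genome near 53 Mb, four million sporulated oocysts hold about 2 µg, so a large excess suggests that C remains high.
7. Measure f in a shallow pilot and solve the depth equation for reads. After the full run, check f again and classify the unmapped reads.

The timing rests on thin evidence from E. tenella and may differ in rabbit parasites. Measure parasite nuclear copies per nanogram by qPCR in weekly aliquots, and extract the rest when that value levels off.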